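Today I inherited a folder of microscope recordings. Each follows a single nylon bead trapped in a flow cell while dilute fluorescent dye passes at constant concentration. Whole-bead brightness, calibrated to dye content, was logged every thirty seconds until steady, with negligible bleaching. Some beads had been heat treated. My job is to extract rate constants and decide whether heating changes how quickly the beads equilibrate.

Measuring optically doesn't change the physics: dye can flood in while diffusion layers are becoming established within the nylon. An exponential pinned to zero could exaggerate k severalfold, differently for each treatment, and flip my conclusion despite looking respectable.

I will first discard the origin and fit dye content to q = qe − (qe − q0)exp(−kt), leaving plateau qe and intercept q0 free. Those estimates will seed dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero, with initial rate r0 and relaxation time τ. That model is lightly validated, so I'll prefer it only if it removes early misfit across different starting values.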